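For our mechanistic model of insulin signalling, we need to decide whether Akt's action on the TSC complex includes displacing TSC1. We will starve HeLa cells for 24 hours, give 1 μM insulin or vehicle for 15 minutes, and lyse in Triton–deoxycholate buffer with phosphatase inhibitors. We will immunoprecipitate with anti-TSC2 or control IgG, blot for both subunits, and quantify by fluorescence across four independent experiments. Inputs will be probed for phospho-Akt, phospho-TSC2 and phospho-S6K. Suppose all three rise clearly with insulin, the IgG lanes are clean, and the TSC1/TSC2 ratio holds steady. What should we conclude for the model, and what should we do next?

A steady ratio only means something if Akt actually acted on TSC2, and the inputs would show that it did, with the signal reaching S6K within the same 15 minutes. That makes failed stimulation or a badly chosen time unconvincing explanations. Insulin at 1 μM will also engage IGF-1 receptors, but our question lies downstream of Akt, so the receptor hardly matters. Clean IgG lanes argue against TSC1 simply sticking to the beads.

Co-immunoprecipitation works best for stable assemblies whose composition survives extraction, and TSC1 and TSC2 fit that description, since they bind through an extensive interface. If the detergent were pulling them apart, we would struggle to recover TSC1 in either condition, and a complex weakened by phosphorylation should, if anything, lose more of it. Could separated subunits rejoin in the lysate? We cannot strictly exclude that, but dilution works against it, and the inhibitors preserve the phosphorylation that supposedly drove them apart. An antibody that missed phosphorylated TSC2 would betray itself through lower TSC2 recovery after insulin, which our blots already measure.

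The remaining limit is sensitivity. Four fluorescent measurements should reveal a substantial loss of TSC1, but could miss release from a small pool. Is there a natural candidate for such a pool? The complexes that Akt is holding at the moment of lysis are one. A kinase generally binds its substrate briefly and moves on, so it can phosphorylate many complexes while occupying few. If one complex in a hundred were bound, and half of those lost TSC1, our ratio would fall by half a percent. No realistic number of blots would resolve that. We have not measured the bound fraction, so this remains a possibility, but it is one that our design cannot test.

We should conclude only that most TSC2 keeps its partner, and leave displacement open in the model. Next we will immunoprecipitate total Akt from insulin and vehicle lysates and blot for Akt, TSC2 and TSC1, after a pilot with plenty of lysate to confirm that TSC2 comes down above IgG. A fall in TSC1/TSC2 with steady TSC2/Akt would support displacement within the bound pool. If both subunits fall together, Akt is simply binding less complex.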